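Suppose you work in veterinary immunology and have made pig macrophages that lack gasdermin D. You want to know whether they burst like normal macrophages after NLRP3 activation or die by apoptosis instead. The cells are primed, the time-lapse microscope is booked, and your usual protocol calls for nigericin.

Your most consequential choice is that trigger. In mouse macrophages without gasdermin D, nigericin can produce a necrotic appearance while apoptotic caspases are working, probably by drawing in water. So when you judge by appearance, start with 5 mM ATP.

And remember that pyroptotic cells also light up a caspase-3/7 reporter. Watch the order. Shrinkage and fragmentation with reporter well before propidium iodide support apoptosis, while swelling with both together supports lysis.

Even the mouse reports are mixed, so try both triggers on your pig cells before committing.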